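At a freshly repaired DNA break in yeast, new histones arrive bearing an acetyl mark, yet the mark's measured level can stay flat. Enzymes probably strip it off too promptly for it to build up. Inhibit them and a brief rise appears.

I also want you to know about microglia, the brain's immune cells. Their mitochondrial damage is often scored by cytochrome c spilled into the cytosol. They probably export some in vesicles, so a more damaged line can show less. In each case, an unwatched exit seems to drain the evidence.

That brings me to your proposal.

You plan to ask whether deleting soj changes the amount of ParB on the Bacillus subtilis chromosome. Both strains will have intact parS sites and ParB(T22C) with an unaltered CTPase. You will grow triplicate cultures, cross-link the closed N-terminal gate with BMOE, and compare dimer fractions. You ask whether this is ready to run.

Your readout also has an exit, since gates reopen. A short-lived condition is seldom caught, even when entry into it is common. Your closed clamp resembles the acetylated histone or the cytosolic protein, so I would expect an underestimate that could conceal any effect of soj.

Indeed, this dimer is barely detectable in cells even with every parS present. Much of the ParB in partition complexes seems to be open, presumably because hydrolysis outruns closure. Please don't borrow the yeast remedy of blocking the enzyme. ParB(E78Q) closes largely without parS, so its strong band doesn't measure loading either.

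Before starting, switch to ChIP-qPCR with anti-ParB serum. Add a strain without parS for background, and compare recovery relative to input at each site, on its flanks and far away.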